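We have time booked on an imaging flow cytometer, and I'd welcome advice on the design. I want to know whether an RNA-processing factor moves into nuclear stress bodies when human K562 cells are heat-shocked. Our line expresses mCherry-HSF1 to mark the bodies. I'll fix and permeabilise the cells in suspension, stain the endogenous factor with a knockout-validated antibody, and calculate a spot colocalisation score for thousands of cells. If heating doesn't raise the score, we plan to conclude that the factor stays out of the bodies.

Reserve part of the booking for testing your antibody inside the bodies. A flat score could mean either that the factor stays out or that the antibody misses it there, and collecting more cells cannot distinguish these. Knockout validation establishes specificity, which is a separate matter.

In chicken cells, one p32 antibody stains an overexpressed GFP fusion in the cytoplasm and nucleoplasm, yet misses the nuclear puncta visible by GFP. The antibody might fail to reach or recognise its target there, or the puncta might be fusion artefacts lacking the epitopes. The evidence is qualitative imaging with one protocol, so check your own preparation as follows.

1. Express a GFP fusion of your factor in the mCherry-HSF1 line. It must retain the antibody's epitopes and reach the nucleus.
2. Heat, fix, permeabilise and stain these cells exactly as you will the experimental samples. Use the same primary antibody and a far-red secondary, with single-colour controls for compensation.
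3. Gate on focused, GFP-positive single cells, and confirm that the antibody detects the diffuse fusion.
4. Build a spot mask from the GFP channel, keeping spots that coincide with HSF1. Do not build it from the antibody channel, which would discard the very spots you need to examine.
5. Compare antibody signal within that mask against the surrounding nucleoplasm, and inspect the images too.

Do not swap in anti-GFP or anti-HSF1, as their success would tell you nothing about your antibody. Nor should you count entry of the overexpressed fusion as recruitment of the native factor.

If the antibody misses the spots, a different antibody, fixation or permeabilisation is worth trying and retesting, although none is known to solve this.

Report a flat score as "no detectable enrichment" if staining follows the fusion. If the fusion never enters the bodies, say that the antibody is unvalidated there. If it enters and the antibody still misses it, report endogenous recruitment as undetermined.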